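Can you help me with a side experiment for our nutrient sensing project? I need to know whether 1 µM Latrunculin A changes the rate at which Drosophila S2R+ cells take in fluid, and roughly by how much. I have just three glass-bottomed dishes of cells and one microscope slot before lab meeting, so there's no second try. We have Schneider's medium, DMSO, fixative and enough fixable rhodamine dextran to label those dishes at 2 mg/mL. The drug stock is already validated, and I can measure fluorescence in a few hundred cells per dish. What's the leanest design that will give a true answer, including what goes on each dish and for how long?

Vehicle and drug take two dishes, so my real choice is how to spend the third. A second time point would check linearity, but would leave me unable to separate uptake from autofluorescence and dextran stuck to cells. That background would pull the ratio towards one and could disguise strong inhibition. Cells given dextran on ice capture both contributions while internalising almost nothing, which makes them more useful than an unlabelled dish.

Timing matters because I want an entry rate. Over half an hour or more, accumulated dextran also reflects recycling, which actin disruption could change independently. I can measure a few hundred cells per dish, which lets me average away much of the noise in a faint signal. So is there any reason to label for longer than handling requires? Averaging cannot remove bias from recycling, and I have no measurement showing that a few minutes is free of it. If the drug slows both entry and exit, each extra minute lets treated cells catch up with controls. I should give up brightness to keep the pulse brief.

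I could not calculate the safe duration from this set-up. What has been found experimentally in S2R+ cells, on limited evidence, is that substantial fluid leaves within five minutes and latrunculin hinders its departure, making about one minute appropriate. A later time course would show whether the gap fades with longer labelling.

Pretreat one dish with 1 µM Latrunculin A and two with matched DMSO for 30 minutes, chilling one DMSO dish for background. Pulse individually for one minute with 2 mg/mL dextran in Schneider's, maintaining treatments, to limit the risk of masking. Wash ice-cold and fix at once. Subtract the iced mean from whole-cell totals, then divide drug by vehicle.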